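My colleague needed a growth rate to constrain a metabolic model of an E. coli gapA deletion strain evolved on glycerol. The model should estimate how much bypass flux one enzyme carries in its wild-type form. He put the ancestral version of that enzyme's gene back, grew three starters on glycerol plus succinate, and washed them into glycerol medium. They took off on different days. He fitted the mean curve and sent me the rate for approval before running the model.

This rate should not enter the model yet, because it may belong to cells that no longer have the wild-type enzyme. The edited strain retains its other adaptations, so a single new mutation may restore the bypass. Succinate allows all the cells to grow in the starter, but any mutant that makes better use of the glycerol can still gain on the rest. Those mutants pass through the wash and seed the assay. Different starting numbers would explain the scattered lags, which the mean curve hides.

I recommend repeating the measurement as follows, and the first change matters most.

1. Take glycerol out of the starters. Try M9 with 40 mM succinate and xylose, which feeds the same side of the block by another route. About 5 to 10 mM xylose is a starting guess.
2. Keep glycerol out of recovery plates and stock cultures too. Streak glycerol freezer stocks to single colonies, and passage as little as possible.
3. Grow about eight starters from separate verified colonies, since wells from one starter share its mutants. Raise the evolved parent in the same medium.
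4. Wash three times in carbon-free M9, spinning at 6,000 × g for three minutes. Inoculate M9 containing 20 mM glycerol at OD600 0.01, and include succinate-supplemented wells to show viability.
5. Record at least five days of growth, and plot every culture separately.
6. Sequence the entire restored gene from any edited culture that grows. If it is unchanged, retest isolates and sequence their genomes.

The xylose recommendation rests on one enolase-deficient background, and why it helps is unsettled. Compare candidate starter media, and choose one that supports both strains, preserves the parent's phenotype and gives the least escape.

If the edited cultures grow uniformly without new mutations, fit them individually and use those rates. If they remain viable but flat while the parent grows, the model should reflect that the wild-type enzyme cannot support detectable growth on glycerol.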